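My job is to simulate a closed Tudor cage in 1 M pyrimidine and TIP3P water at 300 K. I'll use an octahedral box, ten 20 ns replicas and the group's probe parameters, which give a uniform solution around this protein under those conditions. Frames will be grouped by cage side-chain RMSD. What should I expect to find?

So many aromatic rings in one box make me pause, because crowded molecules that attract each other can do less than their numbers promise. A sticky protein can form smaller droplets when concentrated, possibly because its contacts grow too strong. Nearer home, even positively charged isoindoline π-stacks at 1 M in GAFF2/TIP3P, so openings may be missed without a repulsive dummy in each ring.

For that to happen, though, the probes have to mix badly. Ours are evenly dispersed at this very concentration and temperature, in this water model, so a dummy would have nothing to correct.

Neutral probes can open Tudor cages, and I expect mostly closed frames with some open ones in minor clusters. I'll keep the parameters as they are, discard the first 10 ns and inspect those small clusters as usual.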